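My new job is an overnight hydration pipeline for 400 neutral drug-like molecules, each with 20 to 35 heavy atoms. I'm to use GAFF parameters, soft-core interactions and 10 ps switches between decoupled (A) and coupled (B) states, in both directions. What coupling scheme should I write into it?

Each run gives a crowded medium only moments to vacate a large space. Rushed systems tend to cling to their starting arrangement and abandon it at a cost that is never recovered. With linear coupling, water will leave these molecules late, insertion work will run high, and my largest compounds will probably get the least trustworthy numbers.

I'll add enveloping distribution sampling to the soft cores. With negative smoothness s, it strengthens coupling whenever ΔU = U_B − U_A exceeds an offset, so slow trajectories make their cavities earlier and dissipate less.

For every molecule, the script will measure ΔU's equilibrium mean μ and standard deviation σ at both ends. It will set the offset to (1−λ)μ_A + λμ_B and s initially to −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). It will accumulate work with the offset's change included, then add μ_B to the A-to-B Bennett estimate.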